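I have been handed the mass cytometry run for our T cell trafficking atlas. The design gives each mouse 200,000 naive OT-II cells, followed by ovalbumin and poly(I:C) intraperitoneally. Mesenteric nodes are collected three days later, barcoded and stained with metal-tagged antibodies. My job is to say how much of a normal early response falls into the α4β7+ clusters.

Most people would keep the big transfer to offset instrument losses, assuming that crowding could only lower α4β7. But transfers of 50,000–200,000 raise the day 3 positive fraction relative to 5,000, so my clusters would look too large. I will barcode all three doses on days 3 and 5, pooling nodes where necessary, and subtract the 5,000-cell percentage from each of the others. The gap should close by day 5, with no detectable shift in CXCR5 frequency or relative egress. I would recheck this under any other immunization.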